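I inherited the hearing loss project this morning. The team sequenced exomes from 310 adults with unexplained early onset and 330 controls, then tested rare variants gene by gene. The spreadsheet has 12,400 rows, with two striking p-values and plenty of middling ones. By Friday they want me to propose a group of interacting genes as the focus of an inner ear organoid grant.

Years of bench work could follow from this, so I need to think about how a wrong gene would get into the proposal. HotNet2 suits the search, but its false positives will mainly be high-ranking null genes that I gave heat to. Its diffusion is also too weak to bring back genes I left cold. My shortlist largely determines the answer.

An FDR cutoff of 0.05 would tell us little beyond the two hits, if the program ran at all. Being generous with 50 or 100 genes could leave me with a module that is mostly wrong. An elbow in the local FDR curve is too unstable to trust. I want to go only a little past significance, where causal genes can still rank well.

First I'll order the p-values from smallest to largest and calculate 12,400 × p(j)/j at each rank j. A gene's q-value is the smallest of these numbers at its own rank or further down.

Next I'll count the network genes with q below 0.5. If there are at least 20, that is my list. More likely there will be fewer, and I'll take the leading 20 network genes however unimpressive the last ones look. Each gets −log p as heat, and every other gene gets zero.

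Then I'll run HotNet2 and tabulate membership under all four δ settings, as I have no principled way to prefer one. I'll read the variant evidence for each persistent gene, because a significant module can still contain passengers. If either striking hit has no partners, it gets its own paragraph.

The floor of 20 comes from simulations with closely connected causal genes, and hearing loss may be more scattered. I'll permute case status and repeat the whole process, choosing the list afresh each time. If comparable modules often appear, I won't build the grant around ours.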